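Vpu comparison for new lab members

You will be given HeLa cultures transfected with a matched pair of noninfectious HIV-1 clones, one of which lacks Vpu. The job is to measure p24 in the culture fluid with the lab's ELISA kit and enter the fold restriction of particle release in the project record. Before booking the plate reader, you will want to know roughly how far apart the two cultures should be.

Expect about 5–8-fold in clarified fluid, while pelleted material can give about 20-fold. The cause of that gap is unsettled. Less of the restricted culture's p24 may be pelletable, or uneven transfection or pellet loss may exaggerate the difference. Labs get different results, so establish ours as follows.

1. Clear both fluids at 800 g for 8 minutes and reserve some of each as input. This sample holds free antigen and particles together, and the kit detects both.
2. Centrifuge equal volumes at 23,000 g for three hours. Keep the remaining liquid as well as the pellet, since you need it to detect losses.
3. Read input, pellet and remainder in one ELISA in matched buffer, so that assay conditions cannot masquerade as a difference between fractions.
4. Convert the readings to amounts and check that pellet plus remainder equals input for the volume spun. This matters most for the small Vpu-negative pellet, because losing part of it looks like stronger restriction. If the sum fails, correct recovery or assay interference first.
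5. Calculate f = pellet p24 / input p24 for each culture. This shows whether pelleting treats the two samples alike.
6. Take ratios as Vpu-positive over Vpu-negative and use pellet ratio = fluid ratio × f(positive) / f(negative). Equal fractions give matching ratios. The fluid ratio understates the pellet ratio when the negative sample is less pelletable, and overstates it when that sample is more pelletable.
7. Measure p24 in the cells and compare total production. Uneven transfection moves both ratios, and a good balance in step 4 will not reveal it.
8. Record the result under the right name. A fluid-only value goes in as "fold change in supernatant antigen," never as a particle ratio or a minimum for one. Where the two ratios differ, enter both with their recoveries.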